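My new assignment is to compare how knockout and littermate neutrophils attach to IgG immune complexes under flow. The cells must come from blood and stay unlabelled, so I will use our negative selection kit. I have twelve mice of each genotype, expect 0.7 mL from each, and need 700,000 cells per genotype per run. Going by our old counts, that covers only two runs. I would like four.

Those counts reflect what circulated in the mouse, minus whatever the isolation lost. Mouse neutrophils frequently travel with platelets on their surface, and the kit probably removes the whole cluster. A soft spin would separate only loose platelets. AMD3100 would put more neutrophils into the blood, but it would change the population and leave the loss untouched.

So my best option is to clear the platelets before I bleed. That could double my harvest or better, and I know of no harm to later assays. It rests on little evidence, though, so I'll try it on spare wild-type mice with our own kit and anticoagulant. I am not studying native complexes, and other animals can supply platelets, but I'll drop the idea if aggregates prove scarce.

Once I have ethics approval, I'll give anti-GPIbα by tail vein at about 2 µg/g, between several hours and a day ahead, with isotype antibody for controls. I want CD41-based platelet counts down by more than 90%. The animals will bleed easily and need gentle handling, and any carrying human FcγRIIA must be watched for shock or thrombosis.

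At the terminal bleed, I'll draw into anticoagulant, write down the volume and count starting neutrophils. Purified cells over volume gives my yield, while purified over starting cells gives recovery, which tells me whether losses really shrank. I'll also stain for CD41 on Ly6G-positive cells going into and coming out of the kit. To proceed, I need better recovery with similar purity, viability, CD62L, CD11b and adhesion. Both genotypes then get identical treatment, and donors per run will be 700,000 divided by (yield × 0.7 mL).

On this coating, even healthy cells may fail to stick at 2 dyn/cm² without platelets. I'll therefore include lower shear and a channel pre-perfused with platelets from undepleted human FcγRIIA transgenics, as normal mouse platelets have no Fcγ receptors.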